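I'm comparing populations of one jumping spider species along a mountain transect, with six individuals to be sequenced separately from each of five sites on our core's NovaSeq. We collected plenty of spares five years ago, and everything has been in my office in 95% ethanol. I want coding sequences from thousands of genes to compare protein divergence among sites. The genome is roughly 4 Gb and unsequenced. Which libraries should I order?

The 95% ethanol is what stands out, because it can leave usable RNA after years without refrigeration. Try amplified cDNA libraries, since genomic libraries would mostly cover noncoding DNA on any sequencer. Keep vouchers, then blot each spider, crush it whole over liquid nitrogen, and extract using 900 µl TRIzol plus 8 µl glycogen. Take the best extracts through low-input cDNA amplification, Nextera XT preparation, sequencing, and assembly. Thousands of shared genes are a reasonable target. Success per specimen is uncertain, so run a handful before committing all thirty.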